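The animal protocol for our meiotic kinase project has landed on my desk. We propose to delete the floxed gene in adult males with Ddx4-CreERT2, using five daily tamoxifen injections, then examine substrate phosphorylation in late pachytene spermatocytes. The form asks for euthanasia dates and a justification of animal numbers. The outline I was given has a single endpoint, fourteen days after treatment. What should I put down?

A lone day 14 endpoint risks spending every mouse after the useful cells have gone. With this driver, Hnrnpa2b1 deletion leaves most spermatocytes without protein on day 2, the right endpoint for that adult model. Deficient cells die by apoptosis, and late pachytene is virtually empty on day 6. Pachytene cells are then mostly protein-positive, probably because deficient precursors halt in zygotene while undeleted cells advance.

Our kinase could run to another schedule, so I will request a pilot. Three knockouts and three tamoxifen-treated controls on each of days 0, 2, 4 and 6 after the last injection makes 24 males. I will also ask permission for later points should depletion be slow.

We will stain sections for the kinase, SYCP3 and H1t, stage tubules by peanut agglutinin, count late pachytene cells per tubule and score kinase loss stage by stage. Whole-testis blots would confound depletion with cell death.

The main endpoint will read: "the earliest pilot day on which most late pachytene cells lack kinase and enough remain for analysis."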